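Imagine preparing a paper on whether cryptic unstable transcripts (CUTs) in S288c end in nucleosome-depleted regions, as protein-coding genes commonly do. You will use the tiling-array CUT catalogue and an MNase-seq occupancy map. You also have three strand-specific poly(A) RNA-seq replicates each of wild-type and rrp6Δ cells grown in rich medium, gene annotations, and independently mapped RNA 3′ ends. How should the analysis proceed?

The catalogue's labels rest on array measurements, and your RNA-seq can retest whether each entry accumulates without Rrp6.

Question 1. Why does that matter for the average?

About a fifth of entries are not recovered, and they generate most of the catalogue's mild 3′ dip. As a group they show comparable wild-type expression with little stabilisation. In all likelihood the dip reflects transcripts given the wrong label, even if some unrecovered entries are real CUTs.

Question 2. How do you divide the catalogue?

First, normalise coverage per ten million mapped reads and average each genotype's replicates, keeping strands separate.

Second, compute (rrp6Δ + 1)/(wild type + 1) at each nucleotide.

Third, segment this ratio with a hidden Markov model, for example one background state and nine identical, sequential CUT states targeting roughly twofold or greater elevation.

Fourth, remove calls arising from snRNAs, snoRNAs, rRNAs or genotype differences, together with catalogue entries overlapping them.

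Fifth, merge same-strand calls within 450 bp. Then drop calls shorter than 100 nucleotides or with mean mutant coverage in the lowest third of nonzero values.

Sixth, confirm an entry if a call overlaps it by at least 25% of either one's length.

Finally, and most importantly, plot confirmed and unconfirmed entries separately in 500 bp windows around each end.

Question 3. How do you check and interpret the curves?

Compare the groups' coverage and fold change to tell faint expression from failure to stabilise. Replot using the independent 3′ ends, and again without entries near gene ends, to test whether boundaries or neighbours explain the contrast. CUTs called from RNA-seq keep their 5′ depletion but have no distinct 3′ depletion. That flatness perhaps stems from Nrd1-Nab3-Sen1 termination, or perhaps from variable or poorly located ends masking a dip. If your confirmed curve stays flat, report no well-defined 3′ depletion, show the unconfirmed entries separately, and decline to claim their dip as a property of CUTs.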